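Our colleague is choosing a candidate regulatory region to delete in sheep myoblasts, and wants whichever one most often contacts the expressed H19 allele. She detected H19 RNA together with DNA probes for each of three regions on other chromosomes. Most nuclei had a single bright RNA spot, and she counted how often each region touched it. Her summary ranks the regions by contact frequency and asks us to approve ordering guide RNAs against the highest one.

This ranking could send her to delete a region that merely neighbours a pool of RNA. Single H19 spots can lie mostly away from both alleles, though evidence is limited and her cells need their own check. Before ordering, she should preserve the RNA signal with tyramide, denature, and probe H19 DNA too. In nuclei showing both alleles, she should measure each spot's 3D distance to the nearer one. If distances consistently meet a resolution-based cutoff, roughly 1 µm, she can rerank using that DNA signal. Otherwise, these spots cannot identify the allele's contacts.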